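Detergent extraction is meant to show whether the lamin mesh lining worm nuclei loosens at meiosis. I read that mutants lacking some phosphorylation sites extract normally, although their lamin fails to shift inward, perhaps because extraction needs less phosphorylation. An easily triggered outcome can evidently conceal a partial defect.

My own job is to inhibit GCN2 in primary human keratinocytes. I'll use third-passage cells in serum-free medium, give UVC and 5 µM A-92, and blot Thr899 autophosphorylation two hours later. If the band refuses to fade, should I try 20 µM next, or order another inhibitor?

Both options trust a single marker that could outlast most of the activity behind it. Self-phosphorylation may be my extraction test, and phosphorylation of the substrate eIF2α my inward shift. If so, I'd be escalating or discarding a treatment that already works.

In U2OS cells, A-92 can suppress phospho-eIF2α while Thr899 persists, and 20 µM can actually induce it. Results conflict across labs, so for keratinocytes I can only suspect this until I check. I'll first blot phospho-Ser51 and total eIF2α over a twofold series from 1.25 to 20 µM plus vehicle, in irradiated and resting cells. Whatever Thr899 does, I'll keep the lowest concentration that prevents the induced increase without raising the resting level.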